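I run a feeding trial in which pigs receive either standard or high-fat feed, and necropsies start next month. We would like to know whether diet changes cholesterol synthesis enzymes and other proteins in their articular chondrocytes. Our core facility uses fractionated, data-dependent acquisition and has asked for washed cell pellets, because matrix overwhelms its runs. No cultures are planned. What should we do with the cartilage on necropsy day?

As each joint is opened, drop about 1.5 g of cartilage fragments into 0.1% paraformaldehyde and hold them at 4°C for 2 hours. Digesting live tissue can itself raise cholesterol synthesis enzymes severalfold, potentially burying your diet effect. A rushed digest with cycloheximide is no substitute, since degradation and signaling carry on.

Rinse in PBS, then use 0.1% pronase for an hour and 0.1% type I collagenase overnight, shaking at 37°C. Next morning, strain through 100 µm mesh, spin at 300 × g for 5 minutes, wash repeatedly and snap-freeze. Ask the core to use 5% SDS lysis and S-Trap digestion.

Fixation this mild permits cell release and coverage near 7,000 proteins with data-independent acquisition, though your core's count may differ. The necropsy room's formalin is much stronger and may hinder both.

Agreement with intact tissue remains unconfirmed, so try spare pig joints first. Fix matched portions before and after digestion, and look for retained BNIP3 and much lower HMOX1 in the former. If they look alike, mince finer and fix faster.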